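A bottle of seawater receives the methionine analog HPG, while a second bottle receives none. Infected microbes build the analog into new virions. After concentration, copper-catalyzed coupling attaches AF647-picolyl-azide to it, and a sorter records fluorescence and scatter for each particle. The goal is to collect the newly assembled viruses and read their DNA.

The usual 30-minute reaction can leave virions indistinguishable from noise. Signal scales as HPG sites multiplied by the fraction coupled. Virions have few sites, so that fraction must rise while background stays low. Stray dye probably contributes background, so use just 0.1 µM. Dilute dye reacts slowly, so allow six dark hours at room temperature. Cu(I) must survive throughout, so seal argon-purged reagents containing 0.5 mM CuSO₄, 2.5 mM THPTA, and 25 mM each of ascorbate and aminoguanidine. DNA can remain sequenceable. This reasoning establishes no optimum, so compare both durations against no-HPG controls.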